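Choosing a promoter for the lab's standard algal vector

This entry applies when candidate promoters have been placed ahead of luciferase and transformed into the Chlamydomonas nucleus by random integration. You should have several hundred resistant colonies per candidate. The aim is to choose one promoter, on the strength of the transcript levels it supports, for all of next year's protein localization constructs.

Resistant colonies frequently fail to express the reporter, with positives ranging from under 5% to roughly 80%. When positives are rare, bulk RNA can sit near background and make good and poor promoters appear tied.

1. Assay 160 random clones per promoter, correcting luminescence for parental signal and chlorophyll. Keep numbers equal, because bigger screens find brighter extremes.
2. Record the percentage positive, because it predicts future screening effort.
3. Where few express, regrow and retest the top five for every candidate. This removes the diluting cells and catches unstable lines. If all candidates are mostly positive, bulk pools may do.
4. Pool equal cell numbers, prepare DNase-treated RNA, and calculate 2^(−ΔΔCq) relative to a reference gene and the current promoter. Repeat the transformation, since one pool is one sample.
5. Choose using this ratio, the percentage positive and unselected pool luminescence together, because the best clones do not represent the population.

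The basis for this precaution is narrow, and experience elsewhere varies. Before committing, confirm that transcript follows activity and stands clear of parental and no-reverse-transcriptase controls.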